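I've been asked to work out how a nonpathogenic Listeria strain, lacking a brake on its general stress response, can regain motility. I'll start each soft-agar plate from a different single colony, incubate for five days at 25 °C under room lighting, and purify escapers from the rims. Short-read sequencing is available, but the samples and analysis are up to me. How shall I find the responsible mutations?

The usual fear is sequencing siblings, but separate founding colonies take care of that. Independence doesn't tell me why a mutant won, though, and this test would reward improvement even in a strain with nothing wrong. Pressure that comes from the test itself acts on every replicate, so it can produce the same irrelevant answer again and again.

At my rims, that pressure is for faster spreading. A gene altered in every escaper could be answering it, while assorted lesions that quiet the stress response look like passengers. I'd keep the former and throw away the latter.

Since motile wild type can also accumulate selected mutations within days, I'll plate it alongside, matching even the lighting, and pick its rims identically. I'll sequence two independent wild-type isolates, four escapers and both starting strains. New hits shared between backgrounds go down as probable plate adaptations. Among the rest, large deletions included, I'll look for convergence on the pathway that activates the stress response. If a recurrent gene stays ambiguous, I'll sequence just that gene in more wild-type rim isolates.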